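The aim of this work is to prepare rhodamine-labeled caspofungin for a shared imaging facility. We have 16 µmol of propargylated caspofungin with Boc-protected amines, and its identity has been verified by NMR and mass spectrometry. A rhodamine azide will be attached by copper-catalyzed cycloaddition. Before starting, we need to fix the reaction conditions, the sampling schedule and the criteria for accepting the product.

Protected caspofungin still has many closely spaced hydroxyls and amides, which may bind copper. Because the peptide greatly outnumbers the catalyst, an ordinary ligand-free reaction can return only starting material. We will therefore supply 2,2′-bipyridine from the first run.

The full batch calls for 2 mL of DMF, 32 µmol of azide and an argon atmosphere. Tentatively, we will premix 3.2 µmol each of copper(I) iodide and bipyridine and add 6.4 µmol of sodium ascorbate. Sequestration remains unproven and published experience is uneven, so scaled-down pilots with and without ligand will come first.

LC-MS after two hours at ambient temperature will determine whether heating to 60°C is needed. Acceptance requires consumption of alkyne and a rhodamine-absorbing peptide whose neutral mass equals alkyne plus azide. Persistent stalling will prompt a reagent check with a simple alkyne, followed by trials of extra complex, THPTA or TBTA.

Accepted material will be purified on C18 (10–90% aqueous acetonitrile, 0.1% TFA), deprotected for two hours at room temperature in 1:3 concentrated hydrochloric acid and isopropanol, and purified again.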